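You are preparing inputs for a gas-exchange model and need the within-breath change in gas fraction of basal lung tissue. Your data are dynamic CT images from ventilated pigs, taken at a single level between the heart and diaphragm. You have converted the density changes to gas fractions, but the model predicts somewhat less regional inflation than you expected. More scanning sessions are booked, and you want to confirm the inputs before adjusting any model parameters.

A likely cause is that the slice contains different tissue at each phase. Lung moves caudally on inspiration, and in this region of the pig it becomes denser towards the hila by approximately 3 HU/mm, equivalent to 0.3 percentage points less gas per millimetre. Denser tissue entering the plane hides part of the density fall, so your gas-fraction rise may be about one percentage point too small.

To estimate the shortfall, take these steps.

1. Scan three adjacent slices at once while ventilation continues. Breath holds permit extra recruitment and may change the gradient.
2. Apply one rule for excluding large vessels and bronchi throughout, since even small inclusions shift the mean.
3. Regress mean inspiratory density on slice position. Call the slope g, positive for a cranial increase.
4. Deformably register an expiratory volume scan to an inspiratory one, inspect the alignment, and find the slice's mean caudal displacement d. Repeat for every PEEP and check ventral-to-dorsal bands. Expect most movement in the middle third after lavage, and in the middle and dependent thirds in healthy lungs.
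5. Using inspiration minus expiration, calculate tissue change = observed change − g × d. For example, −100 HU with g = 3 HU/mm and d = 3 mm becomes −109 HU. The model input rises from about 10 to 10.9 percentage points.
6. Compare tracked-tissue and fixed-plane changes in the volume scans to see whether they support your adjustment.

Keep that last check, because the correction has no direct validation and other laboratories' results are mixed. Measure g afresh for another level, posture or injury model.

Do not substitute the difference between your slice and whole-lung breath-hold scans, which can also reflect regional and breath-hold effects. If the extra scans are unavailable, label the input as a fixed-plane value that probably understates the change.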